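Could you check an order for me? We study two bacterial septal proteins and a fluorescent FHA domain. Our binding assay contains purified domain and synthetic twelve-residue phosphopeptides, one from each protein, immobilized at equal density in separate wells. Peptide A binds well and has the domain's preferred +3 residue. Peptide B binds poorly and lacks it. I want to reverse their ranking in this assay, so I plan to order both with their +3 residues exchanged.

Go ahead with the exchange. Motif edits become unreliable when whole proteins recruit a domain in cells, where distant contacts or unequal phosphosite availability can outweigh them. Your wells contain short synthetic peptides at equal density, so local sequence is the right thing to change.

Order both variants, both parents and unphosphorylated controls. Titrate the domain against each, subtract background and compare apparent dissociation constants. Expect A to weaken and B to improve. If their ranking does not fully reverse, exchange the other residues flanking the phosphothreonine next.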